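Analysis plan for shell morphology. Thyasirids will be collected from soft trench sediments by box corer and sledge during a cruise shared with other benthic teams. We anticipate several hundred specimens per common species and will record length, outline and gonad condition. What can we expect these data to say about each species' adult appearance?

We expect a good account of the sizes caught, but these gears can miss larger, differently shaped individuals. Neither a consistent upper length nor ripeness will be taken as proof of completed growth. Before fixing diagnoses, we will examine any deep-digging, sediment-laden trawl catches held by other teams. Their advantage is thinly documented, so we will compare maxima by gear, including shells assigned to relatives. Larger shells matched by prodissoconch or DNA will enter the diagnosis. Without such catches, we will publish size and form for the examined material only, leaving the full-grown condition unconfirmed.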